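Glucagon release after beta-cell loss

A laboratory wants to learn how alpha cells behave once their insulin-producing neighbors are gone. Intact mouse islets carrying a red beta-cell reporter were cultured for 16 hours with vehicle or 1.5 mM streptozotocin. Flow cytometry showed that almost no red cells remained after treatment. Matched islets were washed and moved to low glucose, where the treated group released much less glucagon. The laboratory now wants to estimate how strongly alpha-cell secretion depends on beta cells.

A quick calculation would credit the missing glucagon to lost beta-cell signals, when the alpha cells themselves are probably dead. Although streptozotocin enters through GLUT2, its selectivity in cultured islets is narrow. Over 16 hours, about 1 mM can spare non-beta cells, while 1.5 mM tends to kill almost everything. The disappearance of red cells cannot distinguish these outcomes.

Before interpreting secretion, repeat the exposure with vehicle and 0.5, 1.0 and 1.5 mM fresh drug. These doses have only one laboratory's support and need local confirmation. Combine each culture's supernatant with its trypsin-dispersed islets, add a bright viability dye, and count living reporter-positive, living reporter-negative and dead cells, excluding debris. Dead cells lose the reporter and cannot be typed.

For each living population, calculate:

Relative survival = percentage of all cells after treatment ÷ percentage of all cells in vehicle.

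Both percentages include dead cells in their totals, and beads can verify comparable recovery. Measure glucagon again at a dose that lowers beta survival while leaving non-beta survival near one. Confirm surviving alpha cells by glucagon staining.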